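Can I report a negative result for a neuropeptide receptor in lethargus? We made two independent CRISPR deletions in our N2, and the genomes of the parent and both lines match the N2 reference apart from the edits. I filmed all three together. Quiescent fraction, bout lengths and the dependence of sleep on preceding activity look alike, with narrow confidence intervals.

Matching sleep records arise when a deletion has little effect, or when another variant hides its effect. The latter happens in the stock-center ceh-17(np1) strain, which carries the candidate suppressor fln-2(ot611) and needs genotyping and outcrossing before its totals can be interpreted. Your sequencing already establishes a matched background with normal fln-2, and two alleles agree, so extra crosses are unnecessary. Go ahead and report the differences with their confidence intervals, treating animals as replicates. You found no detectable requirement for this receptor in lethargus sleep under your conditions.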